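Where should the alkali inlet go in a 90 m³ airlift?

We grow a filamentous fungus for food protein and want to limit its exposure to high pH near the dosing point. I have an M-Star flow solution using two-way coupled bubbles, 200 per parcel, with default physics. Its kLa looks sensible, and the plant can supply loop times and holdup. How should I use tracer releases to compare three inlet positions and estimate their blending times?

Fix the circulation before releasing tracers, because every blending time depends on it. M-Star has defaulted to a third-law coupling exponent of n = 0.5, and parcel force is N^n times that of one bubble. Your 200 bubbles would push like 14. The loop could be running at under half the individually tracked speed, exaggerating alkali exposure, while retained gas keeps kLa plausible.

Confirm the setting, then try n = 1 with the smallest parcels you can manage. At your scale this may produce an unstable surface or local gas fractions above one. If so, try 0.9, although at N = 200 that delivers only about 60% of the force.

With n below 1, run several parcel sizes and fit mean velocity to U = U₁N^β. Treat U₁ as a rough estimate of the single-bubble result, since the fit may be poorly constrained.

Validate N and n together against your plant's loop times and holdup. A reduced exponent might mimic real swarm effects, but evidence for that is thin. Then release tracer at each inlet and compare peak concentrations and blending times.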